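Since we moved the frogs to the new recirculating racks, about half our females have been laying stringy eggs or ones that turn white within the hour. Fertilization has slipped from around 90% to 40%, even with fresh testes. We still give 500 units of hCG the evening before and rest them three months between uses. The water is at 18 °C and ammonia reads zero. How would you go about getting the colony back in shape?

My best bet is the water in the new racks, since zero ammonia leaves plenty unchecked. Systems fed with reverse osmosis water often run too soft, which hurts egg quality. Measure conductivity, pH, hardness, alkalinity, nitrite and nitrate independently of the rack's probes. Assuming these are laevis, aim for roughly 1,000 to 1,600 µS/cm, pH 7 to 7.8, hardness of 175 to 300 mg/L as calcium carbonate, no nitrite and nitrate below 50 mg/L. Correct over a week or two with salts, bicarbonate and water changes. If you use mains water, check total chlorine and the carbon filter too.

Next I'd suspect feeding and stress. Racks can flush pellets away before frogs eat them, so pause the flow at meals and track weights. Reduce current and pump vibration, add shelters and allow at least 4 litres per female. Have your vet examine any with weight loss, redness or rough skin.

Meanwhile, compare a fresh hCG lot with your current one, priming both groups with 50 units three to five days ahead. Move six females to static tanks under the old conditions. If only they improve, the rack is responsible.

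Allow two to three months for recovery, since they need to grow new oocytes. Record clutches by female, retire those that fail twice after the fixes, and buy a few proven layers to cover the gap.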